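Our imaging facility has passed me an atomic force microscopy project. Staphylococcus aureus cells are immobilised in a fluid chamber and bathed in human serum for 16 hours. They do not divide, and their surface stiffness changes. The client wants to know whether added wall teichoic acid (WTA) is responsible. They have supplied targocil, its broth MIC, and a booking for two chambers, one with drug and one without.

The usual approach would be to add a large excess of targocil and compare force curves, but that assumes a block which the microscope cannot verify. In non-dividing cells in serum, this export inhibitor can leave D-alanylated WTA elevated even at 128 µg/ml. Matching curves could therefore mean either that WTA is irrelevant or that it accumulated in both chambers. I need a chemical measurement to distinguish these.

First, I will add two conditions that inhibit TarO, the first enzyme: tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Each goes into its own chamber for the whole incubation. Tunicamycin can also inhibit peptidoglycan synthesis, which matters greatly for stiffness, so I want the two drugs to agree.

Second, I will include exponential broth cells and serum-only cells, using a single serum batch. One chamber holds too few cells for extraction, so each condition needs a larger companion preparation under matching conditions. Viable counts will tell me whether the doses are sublethal, though they cannot tell me whether the drugs are working.

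Third, and most important, I will extract WTA from equal numbers of cells. I will quantify polymer by native polyacrylamide electrophoresis with alcian blue and measure D-alanine enzymatically in those extracts.

Fourth, I will calculate (inhibitor − broth)/(serum − broth) for both readouts. Values near zero mean that the increase was stopped, with the original WTA still in place. Higher values send me back to change the dose or inhibitor before I use any microscope time.

Finally, I will probe all groups in the same liquid and measure peptidoglycan by fluorescent D-amino acid incorporation before assigning a stiffness change to WTA.

Support for these inhibitor choices comes from one strain background, and the reason for targocil's shortfall is unknown. I cannot assume that early-step drugs always do better, so my own extracts will decide which treatments count.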